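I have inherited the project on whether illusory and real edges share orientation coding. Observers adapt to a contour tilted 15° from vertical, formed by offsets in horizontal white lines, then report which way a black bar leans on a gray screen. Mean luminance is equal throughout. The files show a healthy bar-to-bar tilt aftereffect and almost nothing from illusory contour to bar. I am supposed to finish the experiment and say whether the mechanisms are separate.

The natural first move is to divide transfer by the bar-to-bar aftereffect and report a tiny ratio. But my white lines vanish at test, and aftereffects weaken when the background changes, even at equal luminance. Only my denominator enjoys matching backgrounds.

So I need the bar drawn over those lines. I'll keep their orientation, width, spacing and luminance, plus the field and aperture, remove the offsets, and place them midway between the adaptor's line positions.

Could intersections matter? I'll add a version with a 0.5° clear strip around my 0.1° bar, jittering line ends by up to 0.3°. Gray and position-jittered short vertical lines will be my mismatches, with mean luminance equated throughout and total line length equated between short-line versions.

I'll counterbalance blocks, subtract each background's unadapted subjective vertical from its adapted one, and compare these shifts within observers. Shallower psychometric slopes would warn me that texture just makes judging harder.

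Any recovered transfer should stay well below bar-to-bar. The evidence is thin, so I must estimate its size myself.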